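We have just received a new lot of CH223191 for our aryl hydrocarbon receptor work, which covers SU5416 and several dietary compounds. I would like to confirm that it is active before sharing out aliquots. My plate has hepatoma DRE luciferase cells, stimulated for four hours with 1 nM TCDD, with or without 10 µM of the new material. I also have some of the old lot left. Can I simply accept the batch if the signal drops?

Yes, provided that the cells stay healthy and the drop resembles that with your old lot. A good batch can look inactive when challenged with an agonist such as SU5416, which activates the receptor yet largely resists CH223191. Your plate uses TCDD, the standard sensitive agonist, so expect strong suppression and read it at face value.

1. Include vehicle, TCDD alone, each lot alone and each lot with TCDD, all at the same solvent concentration.
2. Read luciferase at four hours, and confirm viability in matching wells.
3. For each lot, divide (combination − antagonist alone) by (TCDD alone − vehicle) to obtain the fraction of induction left.
4. Repeat on separate days, and release the aliquots if both lots give similarly low fractions. If only the new one fails, remake its stock and retest. If both fail, troubleshoot the assay.

You need no knockout cells for this decision. Findings on SU5416 resistance are few and vary by lab, so ask anyone using the aliquots to check blockade of their own agonist.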